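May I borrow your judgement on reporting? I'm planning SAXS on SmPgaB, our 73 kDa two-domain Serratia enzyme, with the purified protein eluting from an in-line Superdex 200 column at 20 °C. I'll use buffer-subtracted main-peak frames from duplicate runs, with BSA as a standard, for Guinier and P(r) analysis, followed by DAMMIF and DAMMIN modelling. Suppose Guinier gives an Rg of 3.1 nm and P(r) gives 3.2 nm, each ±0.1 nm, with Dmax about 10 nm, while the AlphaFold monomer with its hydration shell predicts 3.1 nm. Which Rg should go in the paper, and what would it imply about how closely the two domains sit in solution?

If the reported size proved wrong despite matching duplicates and a good BSA standard, the likely culprit would be something specific to SmPgaB, such as aggregate in the analysed frames. Larger particles scatter disproportionately, and roughly 5% dimer by mass could add 0.1 nm to Rg. However, the in-line column separates aggregates and most dimer immediately before exposure. To conceal a much more compact monomer, substantial contamination would have to co-elute or form in the beam and also happen to reproduce the predicted size. That is unlikely, and a flat Rg across the peak with a mass near 73 kDa would confirm it.

The other possible error is overinterpretation, since different arrangements can share an Rg. For two similar domains with individual radii of gyration of roughly 2.1 nm, an overall 3.1 nm implies centres about 4.5 nm apart. Moving them a further 1 nm apart would raise Rg by about 0.4 nm, which would be evident, whereas a rotation or a shift of a few ångströms could go unnoticed.

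The paper should report both values, labelled by method: 3.1 ± 0.1 nm from Guinier and 3.2 ± 0.1 nm from P(r), with Dmax about 10 nm. They agree within error, and the Guinier value can serve where one number is needed. Together they support a monomer whose domains sit, on average, about as closely as AlphaFold predicts, with no evidence of substantial separation. They do not establish the exact interface or exclude modest hinge motion.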